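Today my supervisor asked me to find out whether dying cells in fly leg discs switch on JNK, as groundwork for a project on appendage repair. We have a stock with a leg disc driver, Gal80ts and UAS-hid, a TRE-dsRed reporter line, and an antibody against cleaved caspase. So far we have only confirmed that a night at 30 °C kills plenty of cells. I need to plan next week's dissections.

I will shorten the pulse to about 6 h, return the larvae to 18 °C, and dissect after 0, 6, 12 and 24 h. A transcriptional reporter appears hours after caspase activation and fades in late apoptosis. Immediate dissection alone could therefore miss the response, while our overnight treatment could make it look exclusive to survivors. Six hours of recovery suits puc-lacZ in wing discs, but my tissue and reporter need their own series. I will keep whichever time best shows dsRed in caspase-positive cells, judged against equally shifted controls without hid.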